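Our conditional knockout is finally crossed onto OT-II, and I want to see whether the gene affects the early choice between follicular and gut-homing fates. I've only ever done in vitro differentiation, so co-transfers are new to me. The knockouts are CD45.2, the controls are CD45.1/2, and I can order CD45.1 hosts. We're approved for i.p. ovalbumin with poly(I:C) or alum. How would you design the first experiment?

I'd co-transfer knockouts and controls 1:1 into CD45.1 hosts and start with poly(I:C), since i.p. immunization should give you both fates in mesenteric nodes.

1. Use five sex-matched hosts per harvest, plus two unimmunized. Ideally, controls should carry the same Cre.
2. Isolate naive CD4 cells by magnetic negative selection, saving some to confirm deletion. Mix equal numbers of Vα2+ Vβ5+ cells, label with CellTrace Violet, and measure the input ratio by flow.
3. Inject 100,000 total cells i.v. and keep this fixed. Transfers this large raise the day 3 α4β7+ fraction in mesenteric nodes, which could mask a genotype effect, so add a day 3 group given 5,000 total cells. The bias fades by day 5 and has little effect on CXCR5+ frequency.
4. The next day, give 100 µg ovalbumin with 50 µg poly(I:C) i.p.
5. Collect mesenteric nodes and spleen on day 3 for early bias and day 6 for clearer Tfh identity. Acquire the whole node sample from low-dose hosts.
6. Stain for viability, CD4, CD45.1, CD45.2, CD44, CXCR5, PD-1, Bcl6, α4β7 and CCR9. Stain chemokine receptors before fixation, and use naive host cells to set the CXCR5 and α4β7-high gates.

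Compare genotypes within each mouse, reporting fate frequencies and input-normalized numbers. Where divisions are resolved, compare matched generations so that slow proliferation doesn't masquerade as altered fate.

If Tfh cells are scarce, try alum next. If α4β7-high knockouts are missing only on day 6, check blood and lamina propria, as they may have left. Rehearse the panel beforehand on spare splenocytes to make sure all three congenic populations separate.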